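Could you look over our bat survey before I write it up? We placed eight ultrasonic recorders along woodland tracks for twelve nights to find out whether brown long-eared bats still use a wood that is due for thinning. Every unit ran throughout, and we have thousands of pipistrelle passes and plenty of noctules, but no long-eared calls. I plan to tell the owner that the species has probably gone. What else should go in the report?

First find out how often your setup detects long-eared bats where they are known to live. They call very quietly, so pipistrelle passes only show that the microphones worked. Cameras have the same weakness: baited, downward-facing white-flash units readily photograph other small mammals, yet detect Julia Creek dunnarts about a tenth as often per night as box traps.

1. Run identical recorders in occupied woods, alternating with another method, such as licensed netting.
2. For each method, divide independent target detections by working unit-nights to get p.
3. Calculate your chance of at least one detection as P = 1 − (1 − p)^96. If p were 0.005, that would be only 38%.
4. Repeat with Poisson confidence limits on the count, and with doubtful calls included. Patchy activity or fewer bats will make P optimistic.
5. Report P. If it is low, call the survey inconclusive and recommend whichever method did better.

Findings on such gaps between methods are mixed, so let your own check in occupied woods decide what you tell the owner.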